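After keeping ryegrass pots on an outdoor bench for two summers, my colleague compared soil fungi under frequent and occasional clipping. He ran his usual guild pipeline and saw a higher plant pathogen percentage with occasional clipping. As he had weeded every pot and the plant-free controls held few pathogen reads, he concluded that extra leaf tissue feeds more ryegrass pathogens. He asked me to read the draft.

This percentage is built from fungi that attack any plant, including the moss that weeding leaves behind. One moss parasite could produce most of the gap, yet be missing from controls with different shade and moisture. I asked him to identify the taxa contributing most to the difference, check their recorded hosts, and report the effect with and without them. Tissue supply merits testing if ryegrass pathogens are responding. If a moss specialist explains the gap, his conclusion is unsupported. Moss is only a suspect until he examines its tissue and the grass separately.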